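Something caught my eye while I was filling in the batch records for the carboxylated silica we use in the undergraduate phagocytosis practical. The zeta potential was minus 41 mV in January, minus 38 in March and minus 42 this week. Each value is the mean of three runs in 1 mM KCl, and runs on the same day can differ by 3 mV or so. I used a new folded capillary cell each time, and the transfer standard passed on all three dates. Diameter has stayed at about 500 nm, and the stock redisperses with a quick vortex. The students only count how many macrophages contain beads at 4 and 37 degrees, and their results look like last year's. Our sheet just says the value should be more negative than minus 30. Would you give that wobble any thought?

No, I wouldn't. A 4 mV spread across months is ordinary measurement scatter when runs on one day differ by about 3 mV, and there is no trend. All three values comfortably meet your limit, the standard passed, and the size, redispersion and student results are unchanged. Record the batch as within specification and carry on using it.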